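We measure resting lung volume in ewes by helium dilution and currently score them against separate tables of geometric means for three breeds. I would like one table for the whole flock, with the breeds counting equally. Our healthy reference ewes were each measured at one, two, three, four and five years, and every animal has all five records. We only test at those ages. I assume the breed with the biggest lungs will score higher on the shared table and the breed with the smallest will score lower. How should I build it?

Ordinary averaging will work, and your expectation is sound. A combined reference can mislead when its membership changes with age. If a large breed supplied most of the older records, one weight per breed would leave that imbalance in place, and the fit could mistake it for an effect of aging. A curve refitted that way need not stay within the earlier breed references.

In your data, the same ewes appear at every age. Each breed's share is therefore constant, and there is no changing mix for the table to absorb. Proceed as you intended.

1. Apply the same units and measurement conventions that you used for the breed tables, and take the natural logarithm of each volume.
2. Give each ewe a weight of 1 / (3 × the number of reference ewes in her breed). Every breed then contributes one third at every age, even if the breeds differ in number.
3. At each age, sum weight × log volume across the ewes and exponentiate the total. This is your shared prediction.
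4. Check the arithmetic by multiplying the three breed predictions for that age and taking the cube root. The answers should agree, and this average necessarily lies between the smallest and largest predictions.
5. Score each animal as 100 × measured volume / shared prediction. For archived scores, multiply the percentage by breed prediction / shared prediction.
6. If you want confidence intervals for the table, resample whole ewes within breeds, keeping each animal's five records together because they are correlated.

At each age, the breed with the largest predicted volume will gain points and the breed with the smallest will lose them. Note beside the table that it covers ewes aged one to five, and that a healthy ewe of the smallest breed will commonly score below 100%.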